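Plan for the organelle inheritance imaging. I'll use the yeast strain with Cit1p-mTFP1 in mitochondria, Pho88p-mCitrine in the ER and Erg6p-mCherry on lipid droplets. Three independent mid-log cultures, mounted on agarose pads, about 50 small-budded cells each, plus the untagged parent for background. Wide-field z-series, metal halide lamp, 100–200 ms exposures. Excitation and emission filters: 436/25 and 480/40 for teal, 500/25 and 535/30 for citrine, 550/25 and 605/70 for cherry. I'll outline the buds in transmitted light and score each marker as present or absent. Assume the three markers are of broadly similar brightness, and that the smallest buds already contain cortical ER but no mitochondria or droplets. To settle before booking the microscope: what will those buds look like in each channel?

The cherry excitation band, about 538–563 nm, includes the lamp's strong 546 nm line and clips citrine's absorption tail, so ER could bleed into the droplet channel. However, citrine absorbs very weakly there, and only its emission tail passes 605/70. With similarly bright markers, that gives roughly a few percent of a real droplet signal at most, spread along the cortex and unlike a bright punctum. Citrine is negligible through the teal filters, and these buds have no teal to spill into citrine.

The smallest buds should therefore show a citrine rim and be essentially dark in teal and cherry. Score them ER present, mitochondria and droplets absent. Book the microscope.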